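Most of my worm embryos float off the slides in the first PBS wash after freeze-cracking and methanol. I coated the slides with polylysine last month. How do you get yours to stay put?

My best bet is the coating, so make fresh slides on the day. Month-old polylysine can work, but it is less dependable, and the thin coat used for tissue sections often won't hold embryos. Wash the slides with detergent, rinse well in water and then ethanol, and dry them. Spread 20 to 50 µl of undiluted 0.1% high molecular weight poly-L-lysine over the sample area and dry it on a hotplate at about 60°C. Apply a second coat and let the slides cool. If the solution beads up, the glass is still greasy.

The next suspect is what comes along with the embryos. Bacteria and worm debris occupy the sticky surface, and salt weakens attachment. Rinse the mothers until clean, finish in water, and cut them in about 10 µl directly on the coated patch. Bleached embryos need at least three washes. Let them settle for a minute or two without pushing them around.

Too little compression also loses embryos. Add an 18 mm coverslip with one edge overhanging, and wick away liquid under the dissecting scope until the embryos flatten slightly without bursting. Freeze for at least ten minutes on a metal block precooled in dry ice. Flick the coverslip off without sliding it, and plunge the slide into methanol at −20°C before it thaws. You should feel a distinct snap.

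For washes, lower the slides slowly into a Coplin jar, with no shaking or pouring over the sample. Going straight from methanol to PBS creates strong mixing currents, so try two minutes each in 70%, 50% and 30% methanol.

Before using any antibody, run two old and two fresh slides, counting embryos before freezing and after PBS. If only the old ones lose them, you have your answer. If both do, adjust the compression, then try a new polylysine stock on positively charged slides such as Superfrost Plus.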